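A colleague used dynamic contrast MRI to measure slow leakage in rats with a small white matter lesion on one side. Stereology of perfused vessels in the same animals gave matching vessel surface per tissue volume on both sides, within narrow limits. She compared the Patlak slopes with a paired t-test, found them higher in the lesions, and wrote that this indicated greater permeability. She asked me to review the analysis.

Her reading is sound. Slopes mislead when regions differ in vessel surface, because each slope is permeability times surface. With surface unknown, I would request plasma volume and contrasts with and without it as a covariate, remembering that wider vessels can make adjustment hide real leakiness.

Vascular findings in lesions vary between labs and need checking locally, but her stereology has done that. Surface matches, so a steeper slope points to more permeable walls. I recommended keeping the paired test and reporting the mean difference with its confidence interval.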